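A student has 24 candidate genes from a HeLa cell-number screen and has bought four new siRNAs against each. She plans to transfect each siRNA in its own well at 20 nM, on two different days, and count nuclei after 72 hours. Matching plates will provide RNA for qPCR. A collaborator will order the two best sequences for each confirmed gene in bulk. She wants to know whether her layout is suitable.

**1. When does giving every siRNA its own well waste resources?**

It can be wasteful when the four results will only be averaged to rank genes. An equal mixture of the four can then give a similarly reproducible score from a quarter of the wells, so it makes sense to run mixtures in duplicate and save wells for new sequences. Labs have had mixed results with that shortcut, and anyone adopting it should compare both formats against an independent library on a subset of genes.

**2. Does that concern apply to this student?**

It does not, because her collaborator needs to know which two sequences to order. A mixed well cannot reveal which siRNA silenced the transcript, or whether just one of them caused the entire change in cell number. She needs a result for each sequence, so her layout is right.

**3. How should she carry out the work?**

She should proceed as planned, in five steps.

1. Transfect the 96 siRNAs individually at 20 nM, spreading non-targeting and positive controls across every plate. Repeat independently on the second day.
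2. Convert each count to y = log2(count + 1) and subtract the median y of that plate's non-targeting wells. These genes were selected for having effects, so their own median would be a poor baseline.
3. Check that the days agree, then average the two values for each siRNA. Agreement shows that the measurement repeats, but an off-target effect would repeat too.
4. Measure the remaining transcript for each siRNA by qPCR, relative to stable reference genes and the non-targeting control.
5. Look for genes where at least two different sequences lower the transcript and shift cell number in the same direction. Send the collaborator the two with the strongest consistent knockdown among those, and treat any gene supported by only one sequence as unconfirmed.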